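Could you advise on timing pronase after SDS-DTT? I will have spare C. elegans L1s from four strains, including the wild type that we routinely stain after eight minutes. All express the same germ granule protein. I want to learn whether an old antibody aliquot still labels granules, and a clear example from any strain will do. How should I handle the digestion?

Several materials sharing one opening treatment can mislead, because those least easily entered read low. Coarse cellulose, for example, yields too little glucose after a standard acid soak, probably through slow penetration. Similarly, some worm strains need 15–30 minutes of pronase rather than 7, and occasionally even 30 fails, so comparisons require stopping each tube as fragments and single cells increase.

That error needs you to interpret a strain's faintness, though, and you want just one positive. A slow strain may well stay dark, but it cannot cancel staining in your established wild type.

Give all four your usual eight minutes, stop with serum-containing L-15, then wash, fix and stain. Clearly labelled granules in any tube answer your question.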